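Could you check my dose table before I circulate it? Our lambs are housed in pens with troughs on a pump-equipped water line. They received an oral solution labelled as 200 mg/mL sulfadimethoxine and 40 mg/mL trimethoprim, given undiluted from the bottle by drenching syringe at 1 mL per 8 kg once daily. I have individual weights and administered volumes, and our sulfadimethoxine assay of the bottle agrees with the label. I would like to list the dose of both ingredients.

You can use the labelled ratio. It becomes unreliable when a product is made into a concentrated stock in water and sent through a pump and pipes, where the less soluble ingredient may be left behind. Your lambs received the product straight from the bottle by syringe, so the water line played no part in delivery, and there is no reason to sample troughs.

For each animal, calculate dose (mg/kg) as product concentration (mg/mL) times volume given (mL), divided by body weight (kg). Your rate of 1 mL per 8 kg is 0.125 mL/kg, which supplies 25 mg/kg of sulfadimethoxine and 5 mg/kg of trimethoprim daily. Dividing the first figure by five gives the same answer.

Use the recorded volumes so that any rounding on the syringe is reflected, and note any dose that was spilled or spat out. Head the columns "administered oral dose", since the amount reaching the blood is a separate question, and state that the values come from labelled strength and volume given. The table can then go out.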